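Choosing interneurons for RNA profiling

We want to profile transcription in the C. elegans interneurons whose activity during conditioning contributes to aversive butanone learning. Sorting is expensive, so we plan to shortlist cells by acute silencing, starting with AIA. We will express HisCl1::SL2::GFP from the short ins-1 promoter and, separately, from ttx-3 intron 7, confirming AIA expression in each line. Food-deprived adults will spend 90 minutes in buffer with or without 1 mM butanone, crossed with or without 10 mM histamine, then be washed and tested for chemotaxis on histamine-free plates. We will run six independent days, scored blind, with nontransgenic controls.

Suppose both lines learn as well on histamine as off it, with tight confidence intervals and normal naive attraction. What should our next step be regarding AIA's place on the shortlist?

Tight intervals over six blinded days make a large missed effect unlikely, and two promoters make a quirk of one transgene less worrying. Expression in extra cells would mainly complicate a learning defect, had you found one. The same goes for histamine lingering into the chemotaxis test, and normal naive attraction argues against trouble there anyway.

Both lines do depend on the same drug delivery, though. Histamine has to get from the buffer into food-deprived worms, which may pump little, and hold AIA quiet for most of 90 minutes. GFP shows that the construct is expressed, but says nothing about that. Silencing may well be working, but a shared failure would give exactly this agreement between lines.

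The larger problem remains even with perfect silencing. Butanone is sensed by AWC, whose output reaches AIB and AIY as well as AIA. With AIA quiet, the odor signal still enters those other branches throughout conditioning, and they may be enough to support normal learning. AIA can also release INS-1, which is involved in starvation-associated learning, but other neurons make that peptide too, and a secreted signal need not come from one particular source. A long conditioning period could give a weakened circuit time to reach the usual endpoint.

So the result would show, at most, that AIA activity is individually dispensable during this training. You want cells whose activity contributes, which is a broader group. If several interneurons cover for each other, dropping each after a negative single-cell test could remove the whole set you hoped to profile. I am confident about that limitation, though much less sure that redundancy is the explanation for AIA.

I would keep AIA on the shortlist provisionally and hold off on sorting it. Next, silence it together with AIB and AIY, comparing each combination with the same partners silenced without AIA. As one precaution, confirm by calcium imaging that histamine suppresses AIA responses under your buffer conditions. If adding AIA creates or deepens a learning defect, it has earned its sort. If verified silencing adds nothing where there is still learning to lose, move it down the list.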